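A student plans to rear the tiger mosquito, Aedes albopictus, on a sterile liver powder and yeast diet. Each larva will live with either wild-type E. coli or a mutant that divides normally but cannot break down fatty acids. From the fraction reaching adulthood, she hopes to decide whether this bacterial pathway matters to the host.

Question 1. Would equal adult yields at about 10⁸ CFU/mL settle the matter?

They would not. In Aedes aegypti fed fish food, that dose makes ΔfadE and ΔfadH look as good as wild type. From a low inoculum, the same mutants do worse than wild type, taking only about half to two-thirds of larvae to adulthood, although they multiply and colonize. Her host and diet differ, so she must find out whether the same thing happens in her system. A tie at the heavy dose could mean either an unneeded pathway or a concealed defect.

Question 2. How should she arrange the experiment?

She should test both strains from a low inoculum, with parallel groups at about 10⁸ CFU/mL and a group given no bacteria. A nominal 10³ CFU/mL is her starting point. She should plate it to measure the real dose and confirm that wild type reliably supports development, increasing the dose if it does not. She can rear larvae individually on identical rations, checking daily for 14 days and recording emergence, timing, arrest and death. She also needs CFU counts from the water at successive times and from larvae, fourth instars included. Without those, a mutant that barely colonizes looks just like one that colonizes well but gives poor metabolic support.

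Question 3. What should she do with each possible outcome?

If both doses tell the same story, she has no sign of masking and can report that result for her host and diet. If the low dose gives fewer adults and fewer bacteria, she should try an intermediate dose, withholding any metabolic claim until growth or colonization is resolved. If only the low dose gives fewer adults and bacterial counts are normal, she should adopt that dose and restore the gene to confirm that development recovers.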